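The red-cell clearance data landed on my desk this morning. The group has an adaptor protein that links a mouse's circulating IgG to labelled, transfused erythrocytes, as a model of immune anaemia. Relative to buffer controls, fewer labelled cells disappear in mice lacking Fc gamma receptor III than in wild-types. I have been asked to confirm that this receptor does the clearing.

Signing off now could blame the missing receptor for a difference in antibodies. The adaptor uses whatever IgG each strain makes, and equal totals could conceal subclasses that work very differently.

I will first preload both strains, including buffer controls, with a single polyclonal IgG lot at a piloted dose. Then I will repeat the challenge and compare each strain's loss, calculated as 1 − (treated recovery / mean buffer recovery).

If the knockouts still lag, the receptor becomes a stronger candidate. If they catch up, I will call it nonessential under these conditions, without excluding a smaller role.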